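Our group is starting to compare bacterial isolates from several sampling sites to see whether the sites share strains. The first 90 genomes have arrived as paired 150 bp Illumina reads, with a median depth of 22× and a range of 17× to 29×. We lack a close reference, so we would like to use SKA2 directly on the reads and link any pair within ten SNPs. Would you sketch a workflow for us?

The decision that matters most is the minimum k-mer count. At your depths, the default of 5 can hide more than half the SNPs in a multi-isolate alignment and pull unlinked pairs under your ten-SNP limit.

The losses accumulate. K-mer coverage is at most depth × (L−k+1)/L for read length L, so at k=31 your 17× isolate starts below 14. The strict quality filter then drops every k-mer containing a base under Q20, and each site must pass the count threshold in both members of a pair.

1. Measure the counts with `ska cov reads_1.fastq.gz reads_2.fastq.gz -k 31`, covering both typical isolates and the weakest ones. This fits w·Poisson(1) + (1−w)·Poisson(c), where w is the error fraction and c is true k-mer coverage.
2. Look at the fit. The suggested cutoff is the first count where the true component outweighs the errors. With shallow data, the histogram's lowest point between the peaks is a more sensitive option, and I would anticipate about 3.
3. Build using the value you find, for example `ska build -f samples.tsv -k 31 --min-count 3 -o sites`.
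4. Check `ska nk sites.skf`. Totals well under genome size point to dropout, while totals above it point to errors or contamination.
5. Run `ska distance sites.skf` and review the missing sites for each pair. Repeat the build at adjacent thresholds. Where links remain unstable, get more reads or cross-check with assemblies or mapping.

Even after tuning, expect to miss around 10% of SNPs and occasionally gain a false one, so treat pairs near ten as borderline. No cutoff recovers SNPs lost to repeats or to another variant within 15 bases.

Publish the depths and threshold with the links. If anyone has already produced default distances, rerun them. Pairwise losses vary too much for a single correction factor.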